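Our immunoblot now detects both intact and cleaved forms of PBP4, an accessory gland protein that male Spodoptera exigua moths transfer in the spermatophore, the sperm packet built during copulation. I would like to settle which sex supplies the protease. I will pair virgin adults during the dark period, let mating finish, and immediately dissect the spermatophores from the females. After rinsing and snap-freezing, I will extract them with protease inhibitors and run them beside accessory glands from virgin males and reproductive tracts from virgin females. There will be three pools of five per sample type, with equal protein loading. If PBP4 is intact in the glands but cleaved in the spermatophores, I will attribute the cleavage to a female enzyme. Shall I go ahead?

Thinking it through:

Could the cleavage happen during handling? Dissection takes minutes, compared with tens of minutes or more for copulation, and freezing and inhibitors should suppress later digestion. The glands get comparable treatment, so this seems a small concern. Would three pools of five be enough? For a clear shift from intact to cleaved protein, fifteen animals per sample type should suffice, and unequal PBP4 abundance would change band strength without changing band size.

What does the protein meet between the gland and the dissected spermatophore? It travels down the male tract and mixes with material from the seminal vesicles and ejaculatory duct before reaching the female. Seminal fluids contain proteases, often stored separately from their substrates or as inactive precursors. In the silkmoth, for example, the male duct supplies a protease that acts inside the spermatophore. Intact PBP4 in a virgin gland therefore shows only that it is not cut during storage.

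Would a male enzyme have enough time? Suppose there is one protease molecule per thousand PBP4 molecules, cutting once a second. It would finish in about seventeen minutes, and even a tenfold slower enzyme would cut around a third within an hour. Those figures are illustrative, but they show that a trace of male enzyme could produce obvious cleavage before the pair separates. A female enzyme entering the forming packet could do the same, and rinsing would remove neither from inside. The virgin female lane checks antibody cross-reaction, but it cannot distinguish these sources.

I am confident that this comparison cannot assign the protease to a sex, so I would add a mixing experiment first. Incubate gland extract without inhibitors for about the length of a mating, alone, with the rest of the male tract, with female tract, and with both. Matching fragments from male material alone would show that the male can supply the enzyme. Cleavage that needs female tissue would establish a female contribution, although she could still be activating a male protease.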